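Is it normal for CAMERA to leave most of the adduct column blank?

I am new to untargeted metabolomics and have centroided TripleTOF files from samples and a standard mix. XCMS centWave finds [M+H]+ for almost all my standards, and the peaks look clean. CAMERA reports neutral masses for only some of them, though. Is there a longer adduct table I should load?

More rules will help only if the ions are in your peak table. CAMERA requires at least two related ions in a group, and you have checked for just one.

The likely culprit is `prefilter = c(3, 100)`, the centWave default. It rejects traces that lack three scans of intensity 100 or more. Real TripleTOF adducts and fragments often fall short while [M+H]+ passes. Reducing `snthresh` will not help, because that test comes later.

Open the raw spectra and note which companions co-elute with your standards, especially the early ones. Rerun with `prefilter = c(0, 0)`, `noise = 0` and `snthresh = 6`, expecting a longer wait and a bigger table. Score the run by companions retained and correct neutral masses, then raise thresholds only as far as those hold.

Next, group with `groupFWHM`. If adding `groupCorr` pulls true pairs apart, reduce its correlation cutoff. Look at the adduct rules once both ions share a group.

This has not been tested widely, and other centroiding software may report larger intensities, so keep your original run for comparison.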